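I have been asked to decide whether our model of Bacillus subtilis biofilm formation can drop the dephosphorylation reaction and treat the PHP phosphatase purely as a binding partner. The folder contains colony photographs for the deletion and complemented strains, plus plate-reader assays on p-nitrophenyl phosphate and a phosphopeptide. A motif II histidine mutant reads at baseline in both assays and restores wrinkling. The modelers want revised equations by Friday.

Dropping that reaction assumes the rescuing protein cannot dephosphorylate its kinase, and I see no measurement of that. A damaged metal site can silence those plate assays while still allowing turnover of the real partner. I know of little evidence on how common that is, but it would make every prediction from a binding-only model suspect.

I'll request reactions containing autophosphorylated kinase with wild type, the histidine mutant, or a motif III arginine-to-alanine mutant, plus EDTA and enzyme-free controls. After two hours, we'll blot and express phosphotyrosine per total kinase relative to the enzyme-free lane.

If the histidine mutant pulls that value well below one, the photographs tell me only that wrinkling can do without that histidine. We would then repeat complementation with a folded, normally expressed mutant whose value stays near one. I'll consider binding alone if wrinkles return while the kinase stays hyperphosphorylated.

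I can't take rate constants from this endpoint, either. Those need shorter incubations and less enzyme. On Friday the reaction stays in, marked as unresolved.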